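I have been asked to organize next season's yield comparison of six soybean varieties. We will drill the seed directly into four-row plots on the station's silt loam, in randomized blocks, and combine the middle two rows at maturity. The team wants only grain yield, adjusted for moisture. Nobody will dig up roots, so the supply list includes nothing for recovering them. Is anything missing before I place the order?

Skipping root sleeves when only yield matters is the usual economy, and in pipe it can spoil an experiment. Soybean wick-watered in sand and calcined clay grows stunted and shallow-rooted in bare PVC, whereas polyethylene-lined columns carry healthy plants to seed. If these were columns, I would line them all.

Our seed, though, goes straight into open ground. The roots will have no pipe around them, so there is nothing to line and no clay product to choose. I will order from the list as it stands and sow the plots as planned.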